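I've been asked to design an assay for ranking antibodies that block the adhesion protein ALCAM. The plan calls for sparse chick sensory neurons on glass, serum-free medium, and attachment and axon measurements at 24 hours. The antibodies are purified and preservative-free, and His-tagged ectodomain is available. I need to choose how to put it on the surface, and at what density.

Azide toxicity would be the obvious worry, but these stocks contain no preservative. What bothers me more is that I'll be blocking one input when the culture may have a replacement. A bypass makes a good inhibitor look poor. I remember that sphingosine kinase inhibition can seem ineffective in ordinary serum, possibly because the serum supplies the missing lipid.

My bypass would be whatever the cells deposit. They could keep growing with the coated ALCAM fully blocked, and I'd discard useful antibodies.

Glass can carry attachment and axon growth even in such sparse, brief, serum-free cultures, apparently via shed proteins. The evidence across labs is mixed, so I'll test bare coverslips first. For the assay, I'll order gold-dot arrays spanning 30 to 140 nm, passivate the gaps with polyethylene glycol (PEG), and tether ALCAM through a membrane-proximal tag to nickel-loaded linkers. I'll require PEG-only glass to remain essentially cell-free all day, then rank the antibodies at the widest spacing that gives reliable attachment and growth.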